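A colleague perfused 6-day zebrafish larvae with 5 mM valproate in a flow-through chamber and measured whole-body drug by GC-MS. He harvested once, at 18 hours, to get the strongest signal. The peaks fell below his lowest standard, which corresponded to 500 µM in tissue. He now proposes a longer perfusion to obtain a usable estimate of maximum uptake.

A longer run may make matters worse. Perfusion holds the water constant, but it cannot hold the larvae's absorption and elimination rates constant. Internal valproate can climb early and then recede, with roughly 1 : 3 : 1 at 5 min, 1 h and 18 h being a reasonable planning ratio. His lowest standard also represents 10% of the bath, whereas overnight tissue may hold around 1% or less. Small peaks are therefore unsurprising on any detector.

He should first recalibrate in larval homogenate over tissue equivalents of 5–500 µM. He should then harvest at those three times, adding 30 min, 3 h and 8 h to search for the maximum. Each point needs at least six pooled larvae on each of three days. A uniform 15-second wash in 1% albumin and a dip-and-wash control will show whether residual medium matters.

Other laboratories do not uniformly find a decline, so his own series must decide. If one appears, he should test the outflow concentration and pH, assess larval health and seek metabolites before crediting metabolism.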